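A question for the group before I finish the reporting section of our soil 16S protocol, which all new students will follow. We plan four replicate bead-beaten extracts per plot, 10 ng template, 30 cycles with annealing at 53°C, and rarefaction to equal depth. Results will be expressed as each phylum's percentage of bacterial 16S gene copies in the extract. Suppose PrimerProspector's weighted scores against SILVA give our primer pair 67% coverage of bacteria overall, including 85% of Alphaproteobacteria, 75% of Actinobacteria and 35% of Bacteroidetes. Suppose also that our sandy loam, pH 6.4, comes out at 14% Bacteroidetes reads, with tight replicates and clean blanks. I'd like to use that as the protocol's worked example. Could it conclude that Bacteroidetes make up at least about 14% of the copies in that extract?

The tempting argument is that the primers cover Bacteroidetes at 35% against 67% overall, so the reads must undercount them and 14% is a floor. For that to hold, the Bacteroidetes copies in this extract must be recovered no more efficiently, on average, than the other bacterial copies.

Do the scores establish that? They describe SILVA, whose Bacteroidetes come from guts, oceans and many other habitats, weighted by what has been deposited. The extract contains particular soil lineages, weighted by their abundance. Primer mismatches tend to follow lineage, so this loam could be dominated by well-matched Bacteroidetes even though most database entries score badly. Nor is a failing score a failed amplification, since some mismatched templates will still prime at 53°C.

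I might still rescue the floor by arguing that primers can only miss copies. But this is a percentage, and missing other bacteria inflates it. Suppose, purely for illustration, that Bacteroidetes are 10 of every 100 copies and are fully recovered, while the other 90 are recovered at 67%. They would give 10 of about 70 reads, or 14%. Nothing stated excludes that, just as nothing excludes a true share well above 14%.

The quality controls don't close the gap. Tight replicates show precision, but all four share the same primer bias. Clean blanks argue against contamination, and rarefaction equalizes depth without correcting composition. Lysis efficiency and operon number would matter for a claim about cells in soil, but I can set them aside because this claim concerns copies in the extract.

An undercount is plausible, but I'm confident these data don't establish a lower bound, and students shouldn't learn to infer one. I would change the reporting unit to percentage of bacterial 16S reads and have the example say: "Bacteroidetes made up 14% of bacterial reads with this primer pair. Predicted database coverage of the phylum is low, and its share of copies in the extract could be higher or lower."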